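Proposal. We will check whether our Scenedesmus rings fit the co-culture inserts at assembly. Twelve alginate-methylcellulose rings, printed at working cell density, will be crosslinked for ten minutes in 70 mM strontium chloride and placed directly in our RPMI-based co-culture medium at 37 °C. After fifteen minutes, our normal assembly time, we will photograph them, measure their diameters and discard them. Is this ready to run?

Review. Swelling is the obvious objection to any hydrogel measurement, but these rings will be sized in the medium, and at the moment, in which they must fit.

I paused over the direct passage of living cells from a crosslinker into another species' medium, which can bring delayed losses. Scenedesmus handled this way can die over the following days, for reasons not understood. In constructs meant for culture, five minutes in TRIS-phosphate medium straight after crosslinking prevents that, where a rinse falls short.

To mislead anyone, however, the loss must affect what is measured. Diameter at fifteen minutes is set by the printing and the gel, and these rings are then thrown away. Algae that would have died by day four occupy the same space at assembly as algae that would have lived. Run it as proposed, with the direct transfer.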